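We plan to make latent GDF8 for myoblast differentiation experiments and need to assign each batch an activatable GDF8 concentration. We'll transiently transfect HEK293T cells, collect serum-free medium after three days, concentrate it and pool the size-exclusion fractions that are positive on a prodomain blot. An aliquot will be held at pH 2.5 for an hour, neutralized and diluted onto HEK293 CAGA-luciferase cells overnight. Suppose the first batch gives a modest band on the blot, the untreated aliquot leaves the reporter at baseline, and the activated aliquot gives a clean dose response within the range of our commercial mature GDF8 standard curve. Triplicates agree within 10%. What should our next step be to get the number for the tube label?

Your result shows that the pool contains something latent that acid releases and that activates Smad2/3 signaling. Turning that into a GDF8 concentration depends on whether GDF8 accounts for the response, because the CAGA reporter also responds to TGF-beta and activins.

Leftover acid or salt is an unlikely explanation for a clean dose response after neutralization and dilution. Already active ligand is also unlikely to contribute much, given the baseline reading from the untreated aliquot. Incomplete activation would lower the number, but that is acceptable if the label means activatable under your stated conditions. The tight triplicates establish precision, though they cannot identify the ligand.

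What I cannot dismiss is latent TGF-beta from the producer cells. Serum-free medium removes the serum contribution, but HEK293T cells can secrete their own, and you concentrate it along with your product. Its small latent complex is close enough in size to latent GDF8 that size exclusion may not separate them, and a GDF8 prodomain blot would not reveal it. It would also be silent before acid treatment and active afterward.

The modest band makes this more relevant. TGF-beta is considerably more potent on this reporter, so a minor contaminant by mass could supply much of the signal while still giving a convincing curve. It also inhibits myoblast differentiation, so your later experiments could appear to confirm a wrong label. Contamination remains a risk here, and your present data do not tell us its size.

I would hold off on labeling and repeat the activated dilution series with and without a pan-TGF-beta neutralizing antibody, then calculate the concentration from the antibody-treated series against mature GDF8 standards containing the same antibody. Include two checks: that the antibody abolishes a comparable TGF-beta1 response, and that a GDF8-neutralizing antibody removes your sample's remaining activity. If both pass, label the tube in acid-activatable GDF8 equivalents. I am confident this extra plate is warranted, although I cannot predict whether it will change the number much.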